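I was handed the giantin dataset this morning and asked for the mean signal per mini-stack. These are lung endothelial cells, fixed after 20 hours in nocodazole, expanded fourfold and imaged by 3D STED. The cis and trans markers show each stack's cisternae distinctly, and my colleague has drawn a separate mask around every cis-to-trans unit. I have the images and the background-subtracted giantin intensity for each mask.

Could one mask hide two stacks? With confocal puncta it could, since perhaps half are pairs after nocodazole, and I would divide by a stack total estimated at about 0.6 μm of length each. Reports of pairing vary, so I would check that at higher resolution first.

These masks, though, were drawn around individually resolved stacks. Any pair already has two masks, and a length correction would only overcount. I will take the ordinary mean of the mask intensities in each cell.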